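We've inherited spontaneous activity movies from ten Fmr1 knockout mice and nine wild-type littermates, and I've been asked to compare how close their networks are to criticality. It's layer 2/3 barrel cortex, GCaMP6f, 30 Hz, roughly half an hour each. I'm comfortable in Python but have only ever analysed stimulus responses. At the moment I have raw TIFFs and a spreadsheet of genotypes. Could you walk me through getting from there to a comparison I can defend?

I'd use Suite2p to extract activity and multistep regression to estimate one branching parameter per mouse. Hide the genotypes and fix your settings on two or three movies first.

Run Suite2p with fs at 30 and tau around 0.7 seconds. Inspect the registration and cells, subtract 0.7 times the neuropil and deconvolve. Exclude drifting recordings and check for epileptiform events. Ask now about age, anaesthesia and movement records, since arousal can mimic a genotype effect.

Sum the deconvolved activity across cells and fit an exponential with offset using the mrestimator package, starting with lags up to a few seconds. Inspect every fit, and report both the timescale and the branching parameter, which approaches 1 near criticality but depends on bin width. Leftover calcium decay inflates it.

The method tolerates randomly missed spikes, but summing a fixed subset of cells into slow frames can bias it low, so a genotype with fewer cells can look less critical. The number needed is uncertain, so plot each mouse's estimate against cell count using random subsets. Unless the curves are flat, average repeated draws at one common count where they level off, provisionally 125 or more. Exclude mice below it and report exclusions by genotype.

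For controls, circularly shift each cell independently to see what survives without coordination, compare recording halves, and repeat with different neuropil coefficients and cell counts, including one that restores excluded mice. Compare event rates too, as knockouts may simply be more active.

Test genotype by permuting mouse labels within litters, and report the effect size with a confidence interval. Nineteen mice will only reliably reveal large differences.

If the exponentials fit poorly, compare autocorrelation widths instead. Avalanche size and duration scaling makes useful supporting evidence, but power laws alone don't establish criticality.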